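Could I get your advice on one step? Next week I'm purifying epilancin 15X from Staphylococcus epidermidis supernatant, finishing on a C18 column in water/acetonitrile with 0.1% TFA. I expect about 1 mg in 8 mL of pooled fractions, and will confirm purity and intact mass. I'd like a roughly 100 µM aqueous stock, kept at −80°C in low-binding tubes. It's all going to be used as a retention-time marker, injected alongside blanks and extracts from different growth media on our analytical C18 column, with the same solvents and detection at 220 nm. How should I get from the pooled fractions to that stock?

The usual route is to freeze-dry the pool and redissolve it, so the question is whether anything about this peptide or its use makes that unsuitable. Epilancin 15X is rich in lysine and will dry as a trifluoroacetate salt. That could matter in some biological assays, but your marker is going straight back into 0.1% TFA, so exchanging the counterion would gain you nothing. The salt also inflates the powder's weight, although a modest concentration error won't move the peak.

Chemical change would matter more, because an altered marker could point you to the wrong peak in your extracts. The thioether bridges can oxidize to sulfoxides, which generally elute earlier, and the dehydrated residues can react with nucleophiles, especially in base. However, cold drying under vacuum from dilute acid offers little opportunity for either reaction. The N-terminus carries a stable lactyl cap, and a trace of oxidation would still leave the parent peak obvious.

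Could you lose it on surfaces or fail to redissolve it? Cationic peptides stick to glass, but you have a milligram and low-binding tubes, and that same charge favors solubility in water. At about 3.2 kDa, 100 µM is roughly 0.3 mg/mL, so a 20 µL injection delivers around 6 µg. Even losing half would leave a clear signal at 220 nm. Carryover into the extracts would show up in the blanks you already plan to run.

I would therefore lyophilize, and I'm confident that will serve your purpose. Once purity and mass are confirmed, dilute the pool with about an equal volume of water in polypropylene so that it freezes solid despite the acetonitrile, then freeze it and dry it completely. Dissolve the residue in HPLC-grade water, using about 3 mL per milligram of peptide, or nearer 2.5 mL if that milligram is the weighed salt. Divide it into small aliquots in your low-binding tubes, store them at −80°C, and thaw one for each analytical session.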